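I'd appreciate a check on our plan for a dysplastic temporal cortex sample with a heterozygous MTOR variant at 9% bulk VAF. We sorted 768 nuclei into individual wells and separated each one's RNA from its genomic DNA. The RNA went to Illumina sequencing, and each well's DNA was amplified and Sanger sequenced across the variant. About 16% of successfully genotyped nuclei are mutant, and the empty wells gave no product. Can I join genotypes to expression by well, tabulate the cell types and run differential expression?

Your genotypes come from genomic DNA amplified and read separately for each nucleus, so yes, join the tables by well and proceed.

Excess mutant calls are a concern when long reads from pooled, amplified cDNA are assigned to nuclei by barcode alone. There, you would require Illumina support for each UMI before naming carrier cell types. Your genotyping involves no pooled cDNA or barcode assignment, so a second call set has no role. Your 16% also sits close to the 18% expected from doubling the bulk VAF.

Apply your usual trace and RNA quality filters, annotate the nuclei, and report each type's mutant fraction with a binomial confidence interval. Types represented by only a handful of nuclei remain unresolved. Keep any mutant microglia that pass ordinary doublet checks, since labs disagree about that lineage and single-nucleus DNA is the appropriate evidence.

Then compare mutant and reference nuclei within each adequately sampled type, accounting for plate and correcting for multiple testing. Allelic dropout may place a few true mutants in the reference group, which tends to weaken the differences.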